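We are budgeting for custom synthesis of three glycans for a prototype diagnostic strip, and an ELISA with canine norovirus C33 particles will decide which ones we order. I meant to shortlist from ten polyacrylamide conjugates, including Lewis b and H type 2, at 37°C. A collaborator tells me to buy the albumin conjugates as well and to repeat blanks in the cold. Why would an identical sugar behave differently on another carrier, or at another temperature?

The cause of the carrier difference is unsettled, but the difference is established for your particles: Lewis b can bind on human serum albumin and read negative on polyacrylamide. Binding depends on multivalency, density, linker and underlying sugars, so the carrier may change access to the glycan. Alternatively, the negative reagent may coat poorly, be degraded or underloaded, or carry a shorter core. A second conjugate helps whichever is right.

As for temperature, cooling often stabilizes weak protein-glycan interactions. In a few experiments, C33 particles bind H types 2 and 3 weakly at 4°C while reading negative at 37°C.

Your original screen could therefore drop a useful candidate. Run all ten on both carriers where available, accepting a one-carrier hit when unrelated glycans on that carrier stay blank. Repeat negatives at 4°C and corroborate the pattern with phenotyped saliva at 1:1,000. Record leftover blanks as no binding detected with those conjugates and temperatures. Then order your three from the combined hits, ranking those that bind at 37°C above cold-only ones.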